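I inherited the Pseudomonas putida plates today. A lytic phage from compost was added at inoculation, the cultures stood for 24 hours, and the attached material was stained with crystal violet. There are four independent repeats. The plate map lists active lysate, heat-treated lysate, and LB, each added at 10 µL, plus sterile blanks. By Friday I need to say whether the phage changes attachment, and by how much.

My instinct is to normalize to the heat-treated lysate, but that material can promote biofilm by itself. If it did here, I could miss real stimulation or report a reduction that never happened. I will divide by the LB-addition wells instead. For each repeat, I will subtract blanks, take means, and report both 100 × (active − LB) / LB and 100 × (heated − LB) / LB as treatment effects. Findings vary between labs, so I should not presume our heated stock does anything. I will see how far heated/LB sits from one.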